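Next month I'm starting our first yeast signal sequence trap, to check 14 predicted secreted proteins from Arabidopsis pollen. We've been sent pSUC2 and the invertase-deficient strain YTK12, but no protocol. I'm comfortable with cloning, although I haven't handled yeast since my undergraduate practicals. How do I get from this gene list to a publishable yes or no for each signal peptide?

Clone each SignalP-predicted peptide, with its start codon and a few residues past cleavage, into the EcoRI and XhoI sites, in frame with invertase. Transform YTK12 using lithium acetate/PEG and select on tryptophan dropout medium (CMD-W) for three days at 30 °C.

Streak three transformants each onto YPRAA (1% yeast extract, 2% peptone, 2% raffinose, 2 µg/mL antimycin A, 2% agar). Streak thinly, since heavy inocula mimic growth. Confirm by incubating washed cells with sucrose, then testing the supernatant with 0.1% alkaline triphenyltetrazolium chloride, which turns red. Include Avr1b's signal peptide as the positive, with Mg87's N terminus and empty vector as negatives.

Growth within five days plus red color means yes. Neither, despite CMD-W growth, means not functional in yeast. Allow a month, and add plant localization before claiming secretion in pollen.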